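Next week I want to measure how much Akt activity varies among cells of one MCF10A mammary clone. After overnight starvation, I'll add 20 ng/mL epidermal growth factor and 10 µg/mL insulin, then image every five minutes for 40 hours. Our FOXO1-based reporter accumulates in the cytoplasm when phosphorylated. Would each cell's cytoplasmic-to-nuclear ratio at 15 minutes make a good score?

No, that is too soon. With this stimulus in starved MCF10A cells, the reporter reads Akt specifically only from about one hour onward. Variation at 15 minutes therefore cannot be treated as variation in Akt alone.

Set up vehicle wells and separate titrations of two Akt inhibitors, MK2206 and ipatasertib, applied half an hour before stimulation. Identify the stretch over which each holds the response down. Leave out at least the first hour, take every cell's median ratio inside that stretch, for instance 8.5–40 hours, and report the spread of those medians.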